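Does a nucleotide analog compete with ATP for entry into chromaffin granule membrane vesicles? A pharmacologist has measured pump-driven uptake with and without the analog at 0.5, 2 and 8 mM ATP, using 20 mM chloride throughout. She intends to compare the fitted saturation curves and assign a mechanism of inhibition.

Each blank-corrected rate can be written as v = P(A) × f(C, A), where A is ATP, C is chloride, P is peak uptake and f is the fraction of that peak attained. Ordinary competition analysis assumes that f is constant.

However, optimal chloride follows approximately a + b × A, with b positive. At 20 mM chloride, her lowest ATP samples are inhibited while her highest are near their optimum. Adding ATP thus relieves chloride inhibition as well as supplying substrate.

To make f approach one, she should titrate chloride from 0 to 100 mM at every ATP concentration, with and without analog, sampling closely below 30 mM. She should subtract bafilomycin blanks and compare both peak heights and positions. Sulfate, phosphate and phosphoenolpyruvate would add further inhibitory factors, so she needs acetate salts and creatine kinase regeneration.

Oxonol V can reveal whether the analog weakens membrane potential, but cannot correct for f, since excess chloride abolishes uptake while sparing most potential. Any competitive assignment remains provisional, because the mechanism of the chloride shift is unknown.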